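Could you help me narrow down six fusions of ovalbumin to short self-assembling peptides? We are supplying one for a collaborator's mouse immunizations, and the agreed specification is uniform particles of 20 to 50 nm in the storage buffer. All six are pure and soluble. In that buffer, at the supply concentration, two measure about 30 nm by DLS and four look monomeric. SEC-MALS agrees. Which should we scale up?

Advance the two that form particles. Sizing can mislead when the goal is simply a stronger antibody response, because apparently monomeric fusions may still be good immunogens. Your deliverable, however, is a particle of defined size in the storage buffer, and you have measured exactly that property under the relevant conditions. The four monomers miss the specification however well they might immunize. Confirm diameter, polydispersity and assembled fraction on fresh batches of the other two, check that they survive storage, and scale up the more uniform and reproducible one.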